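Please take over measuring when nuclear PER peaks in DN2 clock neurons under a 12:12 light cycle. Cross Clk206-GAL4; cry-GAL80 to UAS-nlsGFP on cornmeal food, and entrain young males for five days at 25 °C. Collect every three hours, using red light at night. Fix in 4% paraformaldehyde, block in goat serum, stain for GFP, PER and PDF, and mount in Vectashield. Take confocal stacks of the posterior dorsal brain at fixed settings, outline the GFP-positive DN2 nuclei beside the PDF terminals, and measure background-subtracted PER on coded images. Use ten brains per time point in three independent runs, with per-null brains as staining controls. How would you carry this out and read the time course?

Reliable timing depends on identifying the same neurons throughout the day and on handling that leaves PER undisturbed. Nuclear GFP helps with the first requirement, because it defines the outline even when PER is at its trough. Whether each outline belongs to a DN2 is a separate question. These neurons have little or no CRY and should escape cry-GAL80, but CRY-positive cells can escape too if they make too little GAL80 for their GAL4. Would surviving label in s-LNvs or DN1as enter this measurement? Such leakage misleads when overlapping branches are assigned to a cell type, or when the driver alone defines the population. Here the reporter is nuclear and the cells are chosen by position, in the posterior dorsal brain beside the PDF terminals. The s-LNvs send only their axons there, and the DN1a cell bodies sit anteriorly. Even complete failure of repression in those groups would leave the measured nuclei unchanged.

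Handling also looks safe. CRY responds poorly to red light, the temperature is constant, and fixed settings with coded images keep the time points comparable. The per-null brains show how much staining is nonspecific.

The work should go ahead as planned. Average the nuclei within each brain, plot background-subtracted PER against time since lights-on, and check that the three runs agree. The maximum gives the timing of nuclear PER in DN2s under this light cycle, to within about one three-hour interval.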